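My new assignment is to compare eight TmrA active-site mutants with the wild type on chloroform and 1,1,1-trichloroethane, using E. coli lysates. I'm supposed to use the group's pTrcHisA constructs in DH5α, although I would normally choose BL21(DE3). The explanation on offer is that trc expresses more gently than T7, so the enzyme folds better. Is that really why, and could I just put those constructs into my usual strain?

Better folding through gentler expression is a possibility that hasn't been demonstrated. Promoter choice also can't account for the difference between strains, because TmrA gives around five times more product in DH5α lysates even when BL21(DE3) carries identical plasmids. Moving the constructs would cost me wild-type signal, so I'll stay with DH5α.

I'll add pRSFDuet-BtuCEDFB throughout. Although it is nominally T7-driven and DH5α has no T7 polymerase, this B12 uptake plasmid raises TmrA's cobalt loading and activity about twofold.

Every culture will get 1 µM hydroxocobalamin during growth, then a nitrogen purge, cysteine, ammonium ferric citrate and 1 mM IPTG for 12 hours at 15 °C. I'll lyse equal cell masses anoxically and split each lysate between the two substrates, with titanium(III) citrate and methyl viologen at 2 mM each, sampling early and overnight. I'll also measure cobalt per purified protein for each variant. Then I'll report preference as the ratio of early product formation on the two substrates, beside wild type grown the same day.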